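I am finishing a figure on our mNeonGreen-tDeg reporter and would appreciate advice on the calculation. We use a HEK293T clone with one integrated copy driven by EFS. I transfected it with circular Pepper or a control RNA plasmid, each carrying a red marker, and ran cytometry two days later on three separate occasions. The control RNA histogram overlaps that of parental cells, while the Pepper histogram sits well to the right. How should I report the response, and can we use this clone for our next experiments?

You can keep the clone and report a straightforward ratio. Trouble with tDeg arises when cells make reporter faster than they can clear it, which appears to happen with EFS during transient reporter transfection. The warning sign is a bright population without Pepper. Your control overlaps the parental cells, so unbound reporter is not accumulating detectably, and the clear shift with Pepper shows that expression is sufficient. Promoter rankings from transient transfection need not hold for an integrated copy, and your data give no reason to reclone.

Apply the same live, single-cell and red-marker gates to both conditions. For each occasion, divide the mean green fluorescence of Pepper cells by that of control RNA cells. Plot the three ratios with their average, and show representative histograms that include the parental line.

Use unsubtracted means and say so in the legend. Subtracting autofluorescence would leave your denominator close to zero, making the ratio large and unstable. Carry on with the same two-day readout, including the control RNA in each run as usual.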